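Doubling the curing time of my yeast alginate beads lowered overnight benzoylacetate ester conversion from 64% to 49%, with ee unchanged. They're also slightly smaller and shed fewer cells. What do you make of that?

Most likely the longer cure tightened the gel and slowed substrate diffusion. Shrinkage and reduced shedding both fit more crosslinking, and unchanged ee suggests the same enzymes are working. Less likely, the longer soak cost the cells some activity.

1. Cure one batch for both times, dissolve equal numbers of beads in 50 mM sodium citrate, and compare the washed cells' initial rates with glucose present.
2. If the rates match, the gel is responsible. Make smaller beads or drop to about 1.5% alginate.
3. If the longer-cured cells are slower, cure cold and revive them in glucose for an hour before use.

Unless shedding troubles your workup, simply return to the shorter cure. Usually 30 to 60 minutes is plenty.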